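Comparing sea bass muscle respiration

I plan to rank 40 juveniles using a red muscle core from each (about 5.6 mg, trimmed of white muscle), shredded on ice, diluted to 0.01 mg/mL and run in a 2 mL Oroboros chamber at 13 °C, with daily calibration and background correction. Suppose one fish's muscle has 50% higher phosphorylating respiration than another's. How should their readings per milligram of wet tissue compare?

The instrument measures oxygen loss from the chamber, so the starting point is how much tissue it contains. At 0.01 mg/mL, 2 mL holds only 0.02 mg. Taking a rough phosphorylating rate of 20 to 50 pmol oxygen per second per milligram at 13 °C, the signal would be 0.2 to 0.5 pmol per second per millilitre. A 50% advantage adds only about 0.1 to 0.25.

Background correction would have to be much more precise than that difference. Sensor consumption and oxygen diffusion produce fluxes of roughly a few pmol per second per millilitre, and residual uncertainty is of order one. These vary with chamber, oxygen level and injections, so the calibration run and the sample run do not cancel exactly. Dividing by tissue concentration turns a residual of 0.5 into an error of 50 per milligram, as large as the whole expected rate.

Biopsy variation is a smaller concern. A trimmed 5.6 mg core contains many fibres, and sampling differences of roughly 10 to 20% would blur close ranks but usually preserve a 50% gap. Taking just 0.02 mg of shreds from it, however, adds considerable aliquoting error.

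The true ratio is 1.5, but these readings will not reliably show it. They will be dominated by background error, with reversed rankings and possibly negative values. The remedy is to run about 1 mg/mL, using 2 mg per chamber. Each core then supplies duplicates, and the more active muscle should read about 1.5 times the other.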